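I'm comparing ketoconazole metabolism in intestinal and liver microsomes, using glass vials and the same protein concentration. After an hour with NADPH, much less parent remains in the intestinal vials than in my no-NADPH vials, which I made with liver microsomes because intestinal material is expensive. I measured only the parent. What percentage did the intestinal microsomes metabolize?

That fraction is undetermined, so report only percent parent recovered, with no provisional estimate. Background loss of a hydrophobic drug can differ between preparations by tens of percentage points, even with matched protein in glass. Your entire intestinal difference could be non-metabolic. The evidence comes from limited testing, so check your own material by running each preparation in replicate with and without NADPH. Within each, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. If background or scatter rivals that difference, quantify metabolites instead.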